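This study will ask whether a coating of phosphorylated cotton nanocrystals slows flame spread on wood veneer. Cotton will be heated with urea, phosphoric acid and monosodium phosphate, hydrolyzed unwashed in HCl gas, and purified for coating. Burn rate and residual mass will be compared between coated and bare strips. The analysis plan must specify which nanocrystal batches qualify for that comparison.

Eligibility will rest on an oven log showing 72 hours at 105 °C, with venting, before acid exposure. Apparent dryness will not qualify a batch, because drying finishes well ahead of curing. Following a shortened cure, unwashed cotton blackens almost instantaneously and beyond recovery in room-temperature HCl gas, which would cost us the coating material. The full cure avoids that loss.

Slight surface browning is expected and will justify neither early removal nor exclusion. We will cure every batch for the entire period and compare burn results using batch as the unit of replication.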